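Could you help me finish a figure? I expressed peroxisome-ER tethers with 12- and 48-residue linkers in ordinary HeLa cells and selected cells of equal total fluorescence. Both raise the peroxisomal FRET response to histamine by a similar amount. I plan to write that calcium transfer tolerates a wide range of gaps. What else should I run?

Repeat the comparison with ACBD5 depleted, because native contacts can conceal unequal ability to rescue uptake. Cross control and ACBD5 siRNA with both tethers and a non-bridging control, verify knockdown, and test the tether-by-depletion interaction across independent transfections.

Change your cell selection too. Linkers can affect both targeting and organelle position, so equal total fluorescence does not isolate spacing. Compare cells with overlapping tether signal on peroxisomes and similar peroxisome distances from the nucleus. Describe your findings in terms of constructs until you have controlled these factors and measured the gaps by electron microscopy.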